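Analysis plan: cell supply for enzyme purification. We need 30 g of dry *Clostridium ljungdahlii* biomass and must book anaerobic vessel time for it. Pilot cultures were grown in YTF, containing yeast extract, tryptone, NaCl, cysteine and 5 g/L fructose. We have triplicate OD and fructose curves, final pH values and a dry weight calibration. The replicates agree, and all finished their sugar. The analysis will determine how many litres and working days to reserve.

Repeat the pilot with and without 20 µM added iron(II), supplied as 5.6 mg/L iron(II) sulfate heptahydrate, before booking anything. Plain YTF leaves this organism short of iron even when it reproducibly finishes its fructose, so the existing curves could overstate batch duration about twofold and required volume by more than half. Because ingredient lots vary, we will sample frequently and confirm that supplemented cultures consume sugar increasingly fast until it is gone. We will then divide 30 g by their dry weight per litre and schedule from their batch time.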